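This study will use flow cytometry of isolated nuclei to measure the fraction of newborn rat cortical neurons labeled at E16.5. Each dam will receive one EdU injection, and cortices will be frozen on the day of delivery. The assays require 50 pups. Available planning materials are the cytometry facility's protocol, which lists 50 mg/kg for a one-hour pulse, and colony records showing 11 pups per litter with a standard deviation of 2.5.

Dosing will be set at 25 mg/kg. The facility's dose was intended for tissue collected promptly, whereas these embryos will carry EdU through days of further cell division. Single doses above approximately 25 mg/kg can reduce litters at term, whatever instrument reads the label, making untreated records too generous a forecast. Doses of 10 to 25 mg/kg affect litters little and label neurons clearly, so dose reduction takes priority over additional dams.

Expected litter size will be m = 11 × r, with the retained fraction r initially set to one. Enrollment will be the smallest n satisfying n × m − 1.645 × 2.5 × √n ≥ 50. Six pregnant dams meet this criterion for roughly 95% assurance.

Because support for the threshold is limited, two dams will go first. Their live births, including zero for any lost litter, will be compared with colony records. Separation of labeled nuclei will be verified against an uninjected control. Poor separation will prompt staining optimization first, while small litters with good separation will prompt a reduction toward 10 mg/kg.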